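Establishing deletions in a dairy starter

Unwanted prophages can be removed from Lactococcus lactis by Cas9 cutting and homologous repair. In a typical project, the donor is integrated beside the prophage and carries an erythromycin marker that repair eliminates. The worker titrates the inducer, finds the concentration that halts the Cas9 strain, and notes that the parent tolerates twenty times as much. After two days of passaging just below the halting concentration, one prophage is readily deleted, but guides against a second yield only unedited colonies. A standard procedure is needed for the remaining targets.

The procedure should include a brief induction well above the concentration that halts growth. A growth titration measures tolerance of continuous Cas9 expression, whereas an edited cell need only survive until it reaches an inducer-free plate. Prolonged mild induction suits strong guides but can conceal weaker ones, probably because it provides too little Cas9.

1. Set the central dose at about five times the growth-arresting concentration. Add a lower and a higher dose, such as threefold and eightfold, keeping all within the tolerance of the Cas9-free parent. Include uninduced and mildly induced controls.
2. Grow the editing strain under selection with no inducer.
3. Wash the cells, resuspend them in fresh medium without erythromycin, and induce for one normal generation time.
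4. Plate dilutions without inducer or erythromycin, allow colonies to develop, and record survival.
5. Patch colonies onto plates with and without erythromycin. Confirm sensitive isolates by PCR from outside the homology arms, followed by sequencing.
6. Adopt the dose with the highest confirmed deletion frequency that still leaves enough colonies.

The size of the screen determines what a negative result means. About 3/p colonies give a 95% chance of recovering a deletion of frequency p, so a frequency of 2% calls for 150 and one of 0.5% calls for 600. Conversely, an empty screen of n colonies shows only that the frequency is below about 3/n under that treatment. No guide should be discarded on the basis of mild induction alone.

Pulsing has not been widely validated, and the suggested dose and duration are starting values that the controls must test. No benefit should be expected where the inducer is itself toxic, the promoter is already saturated, or repair limits the yield. Good guides are likely to remain the best, and some poor ones will never work. For the prophage that is already easy to delete, the main gain is time.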